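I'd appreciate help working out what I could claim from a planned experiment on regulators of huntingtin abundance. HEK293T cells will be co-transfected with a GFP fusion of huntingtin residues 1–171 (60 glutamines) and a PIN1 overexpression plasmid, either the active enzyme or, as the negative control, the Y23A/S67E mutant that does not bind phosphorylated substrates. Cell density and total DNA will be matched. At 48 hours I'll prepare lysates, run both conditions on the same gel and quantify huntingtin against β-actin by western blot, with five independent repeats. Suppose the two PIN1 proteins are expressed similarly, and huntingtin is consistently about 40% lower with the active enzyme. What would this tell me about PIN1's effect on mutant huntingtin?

Your comparison is relative, so the mutant could in principle be raising huntingtin, for example by interfering with endogenous PIN1. It would need to raise it about 1.7-fold to explain the whole difference. A protein that cannot bind phosphorylated substrates should compete poorly for them, making that unlikely. An empty-vector lane would confirm the baseline.

Unequal transfection is also an unlikely explanation, since matched DNA and similar PIN1 levels argue against a 40% difference in delivery or general plasmid expression.

The more relevant limit is that polyglutamine aggregates can pellet during lysis or stay in the well, so the band reports soluble protein. Explaining the entire drop this way would require about 40% of that pool to become insoluble. This is possible with a 60Q fragment, so you would need a filter-trap assay on unclarified lysate before extending the claim to total huntingtin.

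The result would support the conclusion that overexpressed PIN1 lowers the soluble mutant huntingtin fragment by about 40% relative to the control in HEK293T cells, in a way that requires functional PIN1. It would not yet establish direct binding, faster degradation, selectivity for expanded polyglutamine or an effect on full-length huntingtin in neurons.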